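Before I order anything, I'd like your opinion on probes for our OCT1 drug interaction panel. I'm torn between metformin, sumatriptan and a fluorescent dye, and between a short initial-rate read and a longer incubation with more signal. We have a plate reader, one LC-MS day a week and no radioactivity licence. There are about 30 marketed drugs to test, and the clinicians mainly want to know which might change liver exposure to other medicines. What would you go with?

I'd go with sumatriptan and a short initial-rate read. It gives a good OCT1 signal, is easy to measure by LC-MS, and its exposure in people depends on OCT1 activity. Inhibition varies with the substrate, so a dye such as ASP+ can miss or misrank interactions, and 30 drugs are few enough to test directly. Long incubations approach equilibrium and tend to understate inhibition.

Use OCT1 and empty-vector HEK293 cells on poly-D-lysine plates. Start with 5 µM sumatriptan, well below its Km, for 2 minutes at 37 °C, after confirming linearity over 0.5 to 10 minutes. Preincubate with each drug for 30 minutes and keep it present during uptake, because some inhibitors gain potency with time. Stop with three ice-cold washes, extract in 80% acetonitrile containing deuterated sumatriptan, and subtract empty-vector uptake. Put matched vehicle and 100 µM verapamil controls on every plate.

Screen in triplicate at two concentrations, such as 10 and 100 µM where solubility and viability allow. That is 180 samples plus controls, or roughly 12 hours at 3 minutes per injection, and extracts can be frozen until your instrument day. Then run eight-point curves on the hits in three independent experiments, checking that the drugs don't suppress the probe's signal.

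For the clinicians, compare each IC50 with the estimated unbound hepatic inlet concentration, since systemic levels understate what the liver sees after oral dosing. A concentration-to-IC50 ratio above about 0.1 is a reasonable flag for follow-up. Explain that uptake inhibition would tend to lower a substrate's liver exposure and may raise its plasma level. A drug that is itself an OCT1 substrate may instead slow another's efflux without inhibiting its uptake, though whether this matters in the liver is uncertain. If any drug reproducibly raises the probe above vehicle, compare washout from preloaded cells with and without it.

I'd add metformin, at about 100 µM for 2 minutes, for the hits and any drugs commonly prescribed with it. Make it the main probe if diabetes is the clinicians' chief concern, remembering that its plasma levels mostly reflect renal transport. ASP+ becomes worthwhile if the panel grows to hundreds or you lose LC-MS time, provided you confirm important negatives as well as hits.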